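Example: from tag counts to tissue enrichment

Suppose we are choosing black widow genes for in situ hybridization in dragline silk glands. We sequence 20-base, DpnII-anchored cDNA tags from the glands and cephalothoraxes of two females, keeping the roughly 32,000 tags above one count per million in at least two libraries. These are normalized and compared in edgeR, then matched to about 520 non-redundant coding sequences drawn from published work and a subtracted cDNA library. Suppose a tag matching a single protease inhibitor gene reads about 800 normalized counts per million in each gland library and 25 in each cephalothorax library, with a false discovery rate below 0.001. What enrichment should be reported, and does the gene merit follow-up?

The ratio is 800 divided by 25, or 32-fold, a log2 change of 5. At an illustrative depth of five million tags, that means roughly 4,000 counts against 125, so sampling error is only about 9% on the smaller figure. A tag making up 0.08% of a library is also far from saturating anything.

Library composition could shift the ratio, because silk transcripts take a large share of gland RNA. That would tend to depress other genes' gland counts, and edgeR normalization is designed to compensate for it. Even a residual twofold error in the unfavourable direction would leave 16-fold enrichment.

A unique match among only 520 sequences also needs sizing up. The 16 variable bases after GATC allow about four billion tags, against very roughly 100,000 sites in a transcriptome, so an accidental match is negligible. An unlisted close paralogue could share the tag, which bears on probe design, but nothing here points to one. The small reference mainly causes other genes to be missed, while this tag's capture efficiency should largely cancel between tissues.

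The result should be reported as about 32-fold enrichment in dragline glands relative to cephalothorax, consistent in both females, with a false discovery rate below 0.001. It describes relative transcript abundance and does not establish exclusivity, since other abdominal tissues were not sampled. The gene merits in situ hybridization, using a probe from a distinctive part of its sequence to find which gland cells express it.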